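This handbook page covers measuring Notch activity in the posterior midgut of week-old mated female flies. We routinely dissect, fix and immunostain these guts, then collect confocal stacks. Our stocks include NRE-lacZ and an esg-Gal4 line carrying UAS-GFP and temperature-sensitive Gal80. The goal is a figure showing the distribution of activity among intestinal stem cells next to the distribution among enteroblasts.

1. **Obtain E(spl)mβ-lacZ before setting crosses.** This choice matters most. Stem cells have low baseline Notch activity, which mβ generally detects alongside a much stronger enteroblast signal. NRE-lacZ, also called Su(H)GBE-lacZ, leaves them at background, so half your figure would describe noise.

2. **Raise three groups at 18°C.** You need reporter flies, flies lacking the reporter, and reporter flies carrying Notch RNAi under the esg driver with Gal80. The second group reveals staining background, and the third tests whether faint expression requires Notch.

3. **Move all adults to 29°C for up to a week.** Shifting only adults spares development. Equal temperatures and reporter copy numbers keep the groups comparable.

4. **Stain for Delta, β-galactosidase and DNA.** Score small Delta-positive cells as stem cells and adjacent GFP-positive, Delta-negative cells as enteroblasts. Both express mβ, so β-galactosidase positivity cannot distinguish them.

5. **Set the microscope on pilot guts.** Stem cells must stand clear of reporter-free tissue. If that saturates enteroblasts, take a second, lower exposure and cross-calibrate the pair.

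6. **Erode each three-dimensional mask and record its mean.** Erosion limits light from bright neighbours. Subtract the median of the same cell type in reporter-free guts to correct for background.

7. **Plot every corrected value, including controls.** A cutoff suited to enteroblasts would erase the stem cell population.

8. **Confirm that RNAi brings stem cells close to background.** Expect clusters of stem-like cells and loss of bright enteroblasts. Because that loss also removes spillover, verify signal in normal stem cells with no bright cell beside them.

9. **Label the axis as reporter intensity.** Stable β-galactosidase records accumulated transcription. Support for this reporter is qualitative, so validate the measurements on your own images and avoid quoting a fold difference in Notch activity.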